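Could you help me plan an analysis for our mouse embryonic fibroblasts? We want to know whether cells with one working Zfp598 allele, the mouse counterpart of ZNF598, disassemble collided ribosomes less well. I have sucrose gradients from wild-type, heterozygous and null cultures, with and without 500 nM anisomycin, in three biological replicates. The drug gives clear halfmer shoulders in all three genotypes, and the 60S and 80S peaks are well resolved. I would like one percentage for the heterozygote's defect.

Your null cells make halfmers too, so those shoulders cannot simply be counted as Zfp598 products. Human knockouts behave likewise. Including them would understate a defect, and scaling them to the null would amplify noise if the genotypes barely differ. Give them their own plot.

Instead, follow the transfer of material from polysomes into both 60S and 80S. Keep 80S even though splitting alone would predict only free subunits.

1. Measure polysomes, 60S and 80S as proportions of total ribosomal absorbance, excluding shoulders from those peaks by one fixed rule.
2. Within each genotype, let Δ be the drug-treated proportion minus the untreated one.
3. For each region, compute the defect as 100 × (Δwild-type − Δheterozygote)/(Δwild-type − Δnull).
4. Average the regions that reliably distinguish wild type from null, and take uncertainty from your biological replicates.

The supporting evidence comes from one human line. First verify that your stressed nulls retain more polysomes and gain less 60S and 80S. Compare untreated profiles too, because reduced ribosome loading can resemble a disassembly defect.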